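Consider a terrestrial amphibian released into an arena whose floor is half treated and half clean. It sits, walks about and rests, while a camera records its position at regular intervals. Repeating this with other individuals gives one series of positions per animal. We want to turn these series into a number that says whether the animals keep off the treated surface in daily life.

Let p(t) be the probability of being on the treated side at time t, ignoring a boundary strip. The fraction of positions scored there estimates the average of p(t) over the recorded period.

Initially, position largely reflects release and exploration, so p(t) can be near one half. Later, it may reflect a preferred resting place. Splitting the day accordingly gives:

Daily occupancy = (1/24) × first-hour occupancy + (23/24) × later occupancy.

Even a first-hour value known to be exactly 50% therefore permits daily values from about 2% to 98%. More frames or animals refine only the first term, so a short null is inconclusive whatever its confidence interval.

It follows that we should record for about 24 hours, with infrared in darkness. Since neighboring frames mostly repeat each other, scoring every 15 to 60 minutes loses little except power for borderline effects.

Each animal then contributes 100 × treated time / (treated time + clean time). Indifference predicts 50%, which we assess with a Wilcoxon signed-rank test.

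This argument establishes no minimum duration. Confirm that animals visited both sides, plot hourly and cumulative occupancy, and keep recording if the estimate is still moving.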